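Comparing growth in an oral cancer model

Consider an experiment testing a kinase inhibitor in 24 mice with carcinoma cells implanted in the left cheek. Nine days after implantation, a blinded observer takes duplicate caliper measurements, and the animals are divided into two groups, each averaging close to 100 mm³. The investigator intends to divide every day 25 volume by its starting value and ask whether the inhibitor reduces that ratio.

Such volumes arise by closing calipers across the cheek in two directions and calculating length × width²/2. Because an early tumor lies inside muscle, both dimensions include normal tissue. Thickness is never measured. A span of 6 mm each way yields 108 mm³ even when hardly any of it is tumor, and a second blinded reading contains the same error.

Equal group means therefore offer little assurance of equal tumor burden. Ratios fare worse, since calipers generally overstate cheek tumors below about 200 mm³ and understate larger ones. If a hypothetical tumor grew from 25 to 500 mm³ but read as 100 and 400, twentyfold growth would appear fourfold.

The remedy is to image before forming groups.

1. Acquire cone-beam CT at 0.2 mm voxel size without contrast, five mice at a time, and continue during follow-up.
2. Use the opposite cheek to define normal tissue, since tumor boundaries are indistinct on CT. Have software threshold teeth and bone, straighten the head, and register it to its mirror image.
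3. Subtract the unaffected side, filter the map of excess thickness, and add up its volume, adjusting for voxel sizes altered during registration. The tumor must be one-sided.
4. Check the overlays and repeat scans after repositioning. Find detection floors by measuring tumor-free cheeks blind with both instruments.
5. Select a starting size above the imaging floor, remembering that CT may reach 100 mm³ much later. Randomize within blocks of similar imaged volume.
6. Form ratios only from imaged volumes whose baselines are well clear of rescan error.

Laboratories without imaging should randomize on a predetermined day and give up fold-change and early size exclusions. They can compare later volumes or time to a large threshold, masking treatment and prior readings.

That alternative is untested, the evidence on bias comes from few models, and CT's absolute accuracy is unconfirmed. Plot the difference between methods against size throughout your own experiment.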